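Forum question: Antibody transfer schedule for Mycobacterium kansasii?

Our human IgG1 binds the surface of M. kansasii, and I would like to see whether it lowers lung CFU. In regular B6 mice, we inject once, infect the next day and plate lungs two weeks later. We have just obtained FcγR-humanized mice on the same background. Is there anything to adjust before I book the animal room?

Best answer: A lung count reflects both how the host handles the infection and what your antibody adds. Replacing the receptors can change the host's contribution even while specific IgG is scarce. With M. tuberculosis, untreated humanized mice can have lower burdens than B6 at two weeks, then draw level by four. Low controls may leave a good antibody little room to show an effect.

That knowledge rests on one laboratory's work with the Erdman strain, and it may not extend to M. kansasii. To find out, infect untreated mice of both lines together and plate seven or eight per line at each of weeks two, three and four. Take the earliest time when humanized counts approach B6 counts and sit well above your detection limit.

If you can manage only one harvest, make day 21 your provisional choice. Give 50 μg intraperitoneally the day before infection and repeat it ten days after infection. You should still finish ahead of the anti-human IgG response, which is expected around weeks four to five.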